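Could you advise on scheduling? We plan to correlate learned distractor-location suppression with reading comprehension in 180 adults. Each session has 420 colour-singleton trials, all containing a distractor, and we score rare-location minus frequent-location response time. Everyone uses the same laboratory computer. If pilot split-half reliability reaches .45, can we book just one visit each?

Hardware differences are the usual worry, but your single computer removes them. What concerns me is scoring improvement when people have unequal room to improve, since scores then reward opportunity along with skill. Protein interaction predictors, for instance, can look good at finding partners just by picking easy cases of self-binding.

Your easily distracted participants have that advantage. If they read less well, learning will look bad for comprehension, however many visits you book.

Suppression partly measures attentional capture, so add distractor-absent trials before piloting. Calculate capture as rare-location minus absent time, using different rare-location trials for each score, and see whether the correlation survives adjustment. Also, a .45 can rest on a handful of people. Recalculate it without bivariate outliers, prespecifying a squared robust distance above 13.8. If little reliability remains, one visit won't do, and you should pilot extra sessions before booking them, because their benefit is unproven.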